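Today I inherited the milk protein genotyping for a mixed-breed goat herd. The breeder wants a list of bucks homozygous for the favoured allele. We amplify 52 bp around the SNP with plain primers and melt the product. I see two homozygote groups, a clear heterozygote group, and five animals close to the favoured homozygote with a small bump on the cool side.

I cannot list those five yet, because that bump could mark a second heterozygote shape. A primer mismatch, even at the 5' end, can leave one allele underamplified and pull the curve toward the fully matched homozygote. Support for the 5' effect is modest, so I need sequence. If the bump survives a rerun, I will read about 500 bp from outside primers in these bucks, an ordinary heterozygote and some apparent homozygotes. Variation in either primer site means retiring this assay, validating a relocated primer and retesting the herd.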